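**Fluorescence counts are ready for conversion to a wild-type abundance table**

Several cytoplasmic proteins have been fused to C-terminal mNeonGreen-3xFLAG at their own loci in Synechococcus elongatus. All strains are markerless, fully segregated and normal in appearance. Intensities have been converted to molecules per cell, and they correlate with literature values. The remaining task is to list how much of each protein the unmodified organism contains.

**Likely problem.** Copying the counts straight into the table will probably understate abundance about twofold. This tag tends to lower the amount of protein present, even for central metabolic enzymes. Recalibration cannot fix a real shortage, and correlation is blind to a proportional loss shared across strains.

**Remedy.** Divide each count by r, its abundance in the tagged strain relative to wild type. Without a measurement, use r ≈ 0.5 and double the count. Mark these entries as provisional, because the default is thinly supported and individual proteins may lose more or nothing.

**Verification.** For several unrelated proteins, grow about four tagged and four wild-type cultures under matched conditions. Compare shared native peptides by whole-cell mass spectrometry. Normalize to the bulk proteome, since binding partners can also decline. Adopt a common factor only if the ratios agree, and blot for free fluorophore.

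**Exceptions.** Withhold the default from Sec-exported proteins and fusions that mislocalize, change cell shape or fail to segregate. Other organisms, tags and termini need their own ratios. Broad rankings need no adjustment.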